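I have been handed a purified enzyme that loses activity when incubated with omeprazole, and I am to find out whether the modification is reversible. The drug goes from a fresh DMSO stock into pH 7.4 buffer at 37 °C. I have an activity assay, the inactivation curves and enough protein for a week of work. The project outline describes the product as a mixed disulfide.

First I must establish whether the drug ever met acid. This preparation did not, so I cannot borrow the disulfide from stomach chemistry. At neutral pH, cysteine may instead attack benzimidazole carbon 2, leaving a thioether that dithiothreitol (DTT) cannot cleave.

I will add 5 mM DTT to separate aliquots at about 75%, 50% and 20% residual activity and follow them beside a DTT-free reaction. A single endpoint would fool me, because quenching free drug already leaves more activity than letting it react. Only a rise above the activity at the moment of addition counts as reversal.

I will also count thiols with Ellman's reagent in SDS, before and after 15 minutes of reduction, first centrifuging, desalting and remeasuring protein. Recovery of both activity and thiols would suggest a disulfide, thiols alone would suggest lasting damage, and neither would suggest a resistant adduct.

The thioether assignment is tentative, and my enzyme may behave differently. I will therefore try denaturing reduction to expose any buried disulfide, and include acid-activated drug at the same final pH.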